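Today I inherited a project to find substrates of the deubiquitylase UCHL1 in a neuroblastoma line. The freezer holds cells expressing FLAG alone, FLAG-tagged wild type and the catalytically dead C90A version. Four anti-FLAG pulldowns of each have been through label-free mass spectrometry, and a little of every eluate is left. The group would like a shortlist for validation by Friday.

My first instinct is to demand enrichment in C90A over wild type, since a dead enzyme should hang on to its substrates. But an alanine mutant can hold free ubiquitin, which may keep substrates out. That filter would then delete the proteins I want.

So wild type gets its own search. I'll test wild type against FLAG, then C90A against FLAG, starting at twofold enrichment and a 5% false discovery rate, and keep anything that passes either test.

Only then will I calculate log2(mutant/wild type), with each protein divided by its bait's abundance. Positive suggests trapping, negative suggests a need for an intact or empty active site, and zero excludes nothing. Proteins consistently seen only with wild type stay in.

Plugging is an inference from thin evidence, so I'll blot the spare eluates for ubiquitin, keeping 8–17 kDa on the gel. Strong mono- or di-ubiquitin bands specific to C90A would move the wild-type-only binders to the top. Friday's list will still need reciprocal and endogenous immunoprecipitation, followed by a separate deubiquitylation assay.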